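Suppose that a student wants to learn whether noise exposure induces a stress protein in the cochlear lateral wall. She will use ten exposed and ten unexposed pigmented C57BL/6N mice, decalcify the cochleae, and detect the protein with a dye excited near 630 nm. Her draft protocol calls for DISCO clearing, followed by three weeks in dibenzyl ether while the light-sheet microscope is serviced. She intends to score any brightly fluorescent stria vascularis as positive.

Question 1. Why would her scoring be unreliable?

Almost all stained, DISCO-cleared cochleae from pigmented mice develop nonspecific strial fluorescence after more than one to two weeks in dibenzyl ether. It is mainly far-red and near-infrared and can surpass specific staining, so a stria without her protein could score as positive. If the lengthy stay in the solvent is responsible, as seems likely, storage is the step to change. Replacing methanol with ethanol during dehydration does not prevent it.

Question 2. How should she prepare the samples?

She should clear in ethyl cinnamate. After decalcification and staining, she works at room temperature and passes the cochleae through 20, 40, 60, 80 and 100% ethanol for one hour each. She leaves them in fresh 100% ethanol overnight, then in ethyl cinnamate for at least one night. Labelling is more reliable and signal-to-background is better than with DISCO, and the images can remain stable for several weeks. The tissue will be somewhat less transparent, and pigment may still show.

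If she needs the greatest transparency, she should book the microscope first and delay DISCO. After the same ethanol series, she uses two parts dichloromethane to one part ethanol for three hours, pure dichloromethane twice for 15 minutes, and dibenzyl ether overnight. She then images within a week.

Question 3. How can she check a strial signal?

She processes extra cochleae without primary antibody on the same schedule. She images them on the first day after clearing and again beside her samples, keeping the settings fixed. A strial signal that rises in these controls is nonspecific. Because of the servicing, she should arrange that first look on another fluorescence microscope and repeat it there on the day she images her samples. With a three-week wait ahead, she should choose ethyl cinnamate and include these controls.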